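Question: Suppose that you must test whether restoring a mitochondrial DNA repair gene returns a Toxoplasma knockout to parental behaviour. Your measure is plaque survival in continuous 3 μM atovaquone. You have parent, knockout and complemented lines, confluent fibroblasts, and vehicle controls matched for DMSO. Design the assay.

Model answer: Solvent toxicity is accounted for by the matched controls. However, an impaired group is being compared with healthy ones on an outcome that develops gradually, and scoring too soon turns lateness into apparent inability. Likewise, slices of aged rat brain acquire the capacity to weaken synapses later after cutting than adult slices, so even simultaneous testing can show a deficit that subsequently fades.

Here, all three lines could look dead at one week, hiding the very difference that complementation should reverse.

Repair-deficient Toxoplasma can survive atovaquone yet grow too slowly to plaque by days 5–7. I would allow 4–5 hours for invasion, add drug and leave it on. Healthy vacuoles in spare wells at day 7 would indicate survivors needing more time. I would fix all treated plates together at about day 12, and divide each line's count by its vehicle count from separate plates fixed at days 5–7.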